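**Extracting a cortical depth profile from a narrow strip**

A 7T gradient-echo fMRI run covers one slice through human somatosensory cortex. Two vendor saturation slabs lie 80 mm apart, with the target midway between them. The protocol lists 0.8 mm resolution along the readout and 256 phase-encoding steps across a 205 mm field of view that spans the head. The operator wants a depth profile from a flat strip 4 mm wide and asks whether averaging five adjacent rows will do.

These data arise from encoding position in two directions. The readout locates signal along the strip, and phase encoding locates it across the strip, so neighbouring tissue appears in its own pixels.

Slab edges become a problem when phase encoding is switched off and saturation alone defines a line. Thick slabs have gradual transitions, and all the signal surviving within them collapses into one profile. Such a line can be several times wider than the displayed gap, which then needs calibrating.

This run has 256 phase-encoding steps over the whole head. The selected pixels therefore set the strip's width, and incompletely suppressed tissue neither collapses nor wraps into it. The target is also far from both slab edges.

Go ahead with the usual analysis. Correct for motion, select five adjacent rows running perpendicular to the flat cortex, and average across them at each depth. Report a nominal width of 5 × 0.8 mm = 4 mm. There is no need to adjust the gap or program special pulses.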